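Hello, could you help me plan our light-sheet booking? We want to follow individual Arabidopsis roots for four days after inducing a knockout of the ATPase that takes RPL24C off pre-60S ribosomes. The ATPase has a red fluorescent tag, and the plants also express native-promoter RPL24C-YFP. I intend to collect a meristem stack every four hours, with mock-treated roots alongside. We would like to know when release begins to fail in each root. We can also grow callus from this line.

Change the reporter before you book. You might expect RPL24C-YFP to flood the cytosol when release stops, as the yeast and human proteins do. In Arabidopsis meristems its cytosolic brightness already matches the nucleolus, and a block makes it decline, for reasons that remain unknown. A light sheet sums free and particle-bound molecules just as a confocal does, so frequent imaging will not reveal the retained pool.

1. Introduce N-terminally tagged YFP-NOG1-1 into the knockout background without RPL24C-YFP. It normally resides in the nucleolus and, judging from yeast, comes off particles only after RPL24C. BUD20-YFP is a fallback with only qualitative support.
2. View untreated roots on the light sheet. Proceed only if the cytosol is much darker than the nucleolus.
3. Give separate seedlings leptomycin B at 10 µg/mL. A shuttling reporter should be held in the nucleus.
4. Record induced and mock roots with the same laser power, exposure and schedule. Compare cells at similar depths, and make sure you capture day three.
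5. Use disappearance of the red tag to identify knockout cells.
6. At each time point, calculate mean cytosolic YFP minus background. You can also plot (cytosol − background)/(nucleus − background), but never call a block from that alone, because nuclear loss raises it too.
7. Define onset as the first sustained rise beyond the variation among mock roots of the same age. The imaging evidence behind this assay is thin and supplies no cutoff, so run a pilot. Report the time as first detectable accumulation, which may lag behind the block.
8. Harvest induced and control callus at six days, isolate cytosolic 60S fractions on sucrose gradients, and compare them by mass spectrometry normalized to total signal. Look for more RPL24C, NOG1-1 and BUD20. You need this check because other maturation defects could produce a similar movie.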